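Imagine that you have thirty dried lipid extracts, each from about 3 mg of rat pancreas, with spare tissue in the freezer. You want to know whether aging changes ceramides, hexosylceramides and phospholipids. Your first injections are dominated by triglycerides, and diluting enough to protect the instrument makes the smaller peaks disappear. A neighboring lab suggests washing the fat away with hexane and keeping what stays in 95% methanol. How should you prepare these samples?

Use methanol containing 2% water, and measure that water carefully. Your neighbors' recipe assumes that ceramides travel with phospholipids, but they behave more like cholesterol. Compared with dry methanol, expect to lose about a quarter of the ceramide signal at 2% water and more than half at 5%. Short chains offer no evident protection. Dry methanol lets fat through, whereas 2% water already removes most triglycerides and cholesteryl esters while keeping your phospholipids and hexosylceramides.

Start with class-matched standards, including a deuterated ceramide, added before extraction. If your extracts lack them, go back to the spare tissue. Standards correct for losses, although they cannot bring back a vanished peak.

To each dried extract, add 2 mL of hexane and 1 mL of your methanol containing 2% water. Vortex three times for 30 seconds each, and centrifuge for five minutes. Set the upper hexane layer aside. Dry the lower layer under nitrogen at 30°C, then reconstitute it with less dilution than the crude extract needed. That is how you can see ceramides better despite losing some.

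These expectations rest on limited evidence, and absolute recovery may be lower, so check before committing your samples. Partition pooled extract in triplicate at 0%, 2% and 5% water, and analyze both layers. For each class, calculate f = M/(M + H), where M and H are the amounts in methanol and hexane, corrected for dilution and response. Confirm that the standards follow the natural lipids, and choose the least water that clears enough fat.

If you still need more ceramide, extract the saved hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, but you must recheck triglyceride carryover. Resist adding hexane washes, because each should take more ceramide away.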